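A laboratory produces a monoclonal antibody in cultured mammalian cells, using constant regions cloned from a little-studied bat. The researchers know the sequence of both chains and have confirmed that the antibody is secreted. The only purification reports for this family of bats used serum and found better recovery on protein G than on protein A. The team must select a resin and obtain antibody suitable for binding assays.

Question 1. The usual approach is to adopt the resin from the serum reports, which can wrongly exclude protein A. Why, and what should guide the choice?

Answer. Serum may hold several subclasses with differing affinities, but a recombinant antibody belongs to one. Black flying fox IgG1 made in culture can be purified on both resins, although flying fox serum prefers protein G. The subclass explanation is plausible but unproven. The team should identify its own subclass and seek evidence specific to it. For black flying fox IgG1, protein A is the starting point. For an untested Fc, they should make an alignment with human IgG1 and examine the residues each ligand contacts at the CH2–CH3 junction. Broad conservation, even with a few changes, makes that resin worth trying.

Question 2. Suppose the protein A contacts are conserved. How should the team test the prediction?

Answer. They should apply clarified supernatant to protein A without exceeding its capacity, and retain what passes through. The wash is 25 mM Tris, 25 mM NaCl, pH 7.4, and the eluent is 100 mM sodium acetate, 150 mM NaCl, pH 3.0. Prompt neutralisation and transfer into PBS follow. They then compare heavy chain across load, flow-through and eluate, because unpaired light chain says nothing about Fc capture. A substantial amount of unbound intact antibody is the reason to turn to protein G, which typically needs a harsher elution at pH 2.7. Sequence alone establishes neither binding nor yield.

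Question 3. How can they tell that the product is usable?

Answer. A reducing gel should show chains of roughly 50 and 25 kDa, and size exclusion should place the main peak alongside human IgG1. Antigen binding must be confirmed with a secondary validated against the construct. A lower ELISA plateau than a human counterpart gives could reflect the different secondaries and does not prove purification damage.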